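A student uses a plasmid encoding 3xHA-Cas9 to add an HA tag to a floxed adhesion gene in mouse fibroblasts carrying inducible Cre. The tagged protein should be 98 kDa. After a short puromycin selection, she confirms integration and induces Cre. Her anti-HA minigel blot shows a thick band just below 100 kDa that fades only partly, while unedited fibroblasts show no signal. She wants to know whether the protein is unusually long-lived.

**Question 1. Does the empty unedited lane establish that the surviving signal is the adhesion protein?**

No. Editing introduced two HA-tagged proteins, and unedited cells lack both. Cas9 can still be expressed after a short selection. In malaria parasites, the 3xHA version gives a band around 168 kDa and can give another around 95 kDa, thought to be a fragment. Support for that identity is limited, and fibroblasts need their own check. If such a fragment merged with an equally intense target band, removing all the target would only halve the signal. Correct integration does not distinguish these possibilities.

**Question 2. How should she repeat the experiment?**

She should first confirm the tag on the plasmid map. The key addition is a sample expressing the same Cas9 with no other HA protein, such as fibroblasts given the plasmid without a repair template. Beside it she should load equal amounts of unedited cells, vehicle-treated edited cells and Cre-induced edited cells, all grown to similar density. She should verify excision by PCR, run the gel until proteins a few kilodaltons apart separate, and image the membrane from top to bottom. Unless the added control displays full-length Cas9, it cannot reveal fragments and must be replaced.

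**Question 3. Which signal can she use to measure the protein's decay?**

She can use a band that neither control contains and that is lost following excision. A band also found in the Cas9 control and unaffected by Cre probably comes from Cas9 and stays out of the calculation. She should also test for retained plasmid by PCR and probe with anti-Cas9, whose epitope a fragment might lack. If the bands remain merged, she needs an antibody to the adhesion protein, a different tag, or a clone shown to be free of Cas9. Only then is a decay time course worth running.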